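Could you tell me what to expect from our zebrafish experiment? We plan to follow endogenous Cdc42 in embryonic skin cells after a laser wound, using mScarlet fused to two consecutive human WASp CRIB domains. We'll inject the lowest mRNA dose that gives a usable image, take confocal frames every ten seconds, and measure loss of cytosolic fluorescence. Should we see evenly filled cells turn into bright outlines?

The usual fear is that surplus sensor will hide the response, but your minimal dose already addresses that. I would look instead at the repeated binding domain, in a probe that has to start off the membrane. Joining two copies can strengthen every attachment a domain makes, including unwanted ones, because one copy holds on while the other rebinds.

Your intended partner is active Cdc42, but WASp also interacts with membrane phosphoinositides. You may therefore see outlines before wounding and little change afterwards, and wrongly decide that skin cells keep Cdc42 switched on and barely respond to injury.

In HeLa cells, back-to-back WASp CRIB domains sit on the plasma membrane without stimulation, even with a weak promoter. Amplified lipid binding is probably responsible, though that is untested. The evidence is qualitative and concerns one construct, so for fish this is a suspicion to check.

Make a version with the fluorescent protein between the two domains, and another with one domain fused to dimericTomato. In HeLa, both partly prevent the resting rim and relocate better than a single domain. Image them in unwounded embryos beside your tandem, a single-domain fusion and free fluorescent protein, and drop any with a strong rim. Then compare wound responses, starting with the dimer. Even that loses only about 30% of its cytosolic signal on direct Cdc42 activation in HeLa, so look for modest dimming, with most fluorescence staying in the cytosol.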